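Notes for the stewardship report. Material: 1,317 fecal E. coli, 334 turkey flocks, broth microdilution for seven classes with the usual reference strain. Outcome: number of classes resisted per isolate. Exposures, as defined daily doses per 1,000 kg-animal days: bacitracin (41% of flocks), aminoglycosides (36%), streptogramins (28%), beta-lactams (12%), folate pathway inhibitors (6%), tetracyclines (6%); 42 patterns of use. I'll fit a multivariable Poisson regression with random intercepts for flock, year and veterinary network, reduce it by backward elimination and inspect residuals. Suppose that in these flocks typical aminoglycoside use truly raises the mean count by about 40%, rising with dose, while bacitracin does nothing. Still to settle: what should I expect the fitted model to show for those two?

Because exposure is assigned by flock, the information comes mainly from 334 flocks with about four isolates each. Roughly 120 flocks received aminoglycosides and 137 received bacitracin, leaving substantial exposed and unexposed groups for both.

Correlated prescribing could make the two effects hard to separate. However, a correlation of 0.5 inflates standard errors by only about 15%, and doubling them takes about 0.87. With 42 patterns of use and additional variation in dose, such near lockstep is unlikely. Moderate co-use costs some precision without biasing the joint model. Bacitracin would chiefly inherit the effect if aminoglycosides were eliminated first, which is improbable with a strong signal.

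The outcome is also not strictly Poisson, since it is capped at seven and linked resistance genes travel together. The cap matters mainly if many isolates approach it, whereas a typical mean of roughly two or three leaves room for a 40% rise. Imperfect dispersion mostly affects interval width. Assuming a mean near two and moderate flock variation, the standard error of the log ratio for exposed versus unexposed flocks is roughly 0.05 to 0.07. The true log effect of 0.34 is about five or more standard errors, so even appreciable extra dispersion would not conceal it.

The fitted model should therefore retain aminoglycosides with a positive, clearly significant dose coefficient, corresponding to a count ratio near 1.4 at typical use and a rough 95% interval of 1.25 to 1.6. The ratio per single dose unit may look close to one, so it should be reported over a meaningful increment. Bacitracin should sit near 1.0 and be eliminated, apart from chance retention at about the selection threshold. Its estimate from the full model is the one to report as evidence of little or no association.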